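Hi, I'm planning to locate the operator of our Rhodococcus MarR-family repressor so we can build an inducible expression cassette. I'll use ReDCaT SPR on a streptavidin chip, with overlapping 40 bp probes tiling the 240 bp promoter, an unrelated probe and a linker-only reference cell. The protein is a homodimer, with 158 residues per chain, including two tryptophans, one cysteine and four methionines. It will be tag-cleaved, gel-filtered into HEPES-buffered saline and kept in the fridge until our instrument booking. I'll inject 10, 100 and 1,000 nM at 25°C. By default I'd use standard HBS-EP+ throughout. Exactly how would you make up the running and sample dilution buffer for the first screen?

Standard HBS-EP+ contains 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% P20. The first consideration is whether binding would be visible in it. The dimer is about 35 kDa and a 40 bp probe about 25 kDa, so one bound dimer gives a response comparable to that of the captured DNA. The injections span typical operator affinities, while the salt limits nonspecific binding and the unrelated probe reveals what remains. EDTA could disable a metal-dependent repressor, but most MarR proteins bind DNA without a metal, and nothing stated suggests an exception.

The next consideration is storage. Air-saturated buffer holds roughly 0.3 mM oxygen, a large excess over protein at perhaps tens of micromolar. Methionine and tryptophan oxidise slowly in a dark fridge, but an exposed cysteine can oxidise over hours to days, especially with trace metals and no chelator. The wait for a booking could easily be that long, and EDTA added afterwards will not reverse it.

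One cysteine per chain means two per dimer, enough for a disulfide within or between dimers. In several MarR regulators, cysteine oxidation is the very switch that releases DNA. Whether this cysteine behaves that way is unknown, but if it does, every tile could read weak or blank, and neither control would explain why. A millimolar reductant exceeds the injected thiol at least five hundredfold and costs little, since streptavidin has no disulfides and the DNA is unaffected.

Oxidation is therefore a plausible enough cause of a false negative to change the buffer. For one litre, combine 100 ml of 10× HBS-EP+ with 2 ml of neutralised 0.5 M TCEP, make up with water, confirm pH 7.4 and filter. Use this fresh 1 mM TCEP buffer for both running and all dilutions. Include 1 mM TCEP in the gel-filtration and storage buffer too, because oxidation beyond a disulfide may be irreversible.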